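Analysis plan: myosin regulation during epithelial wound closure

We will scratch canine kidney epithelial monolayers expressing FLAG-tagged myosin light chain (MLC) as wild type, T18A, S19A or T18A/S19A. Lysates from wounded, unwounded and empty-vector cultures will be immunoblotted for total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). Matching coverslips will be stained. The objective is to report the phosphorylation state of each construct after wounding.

Expected reactivity. We predict #3674 bands for wild type and S19A, and none for T18A or T18A/S19A. Despite its label, this antibody recognizes blotted S19A phosphorylated solely on T18. Scoring every band as di-phosphorylated would therefore assign S19A a phosphate it lacks. The pS19 antibody should detect wild type and T18A.

Primary analysis. Phosphate number will be assigned by mobility on Phos-tag gels, against FLAG-tagged wild type. The lower, middle and upper bands represent zero, one and two phosphates. Parallel blots will test whether the S19A signal aligns with the middle band and whether the double mutant is negative. Vector lanes will identify endogenous MLC. Each form's total-MLC density will be divided by the sum for all three.

Validation. Specificity will be determined per construct and per assay, because #3674 can seem to require both phosphates in native lysates and stained cells. Dark S19A coverslips will not be scored as lacking pT18.

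Limits. The prediction derives from porcine aortic endothelium and does not specify intensity. If wounding drives little T18 phosphorylation, the S19A band may be undetectable.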